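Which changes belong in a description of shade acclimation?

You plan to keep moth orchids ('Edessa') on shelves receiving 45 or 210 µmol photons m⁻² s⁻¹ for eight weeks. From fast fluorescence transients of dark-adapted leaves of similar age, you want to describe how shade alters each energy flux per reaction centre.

**Problem.** Standard fluxes omit photosystem II connectivity (excitation sharing), which is estimated to be higher in shaded 'Edessa'. Including it can flip differences or leave them nonsignificant.

**Action.** Read F50, F100, F300 (times in µs), FJ (2 ms) and Fm (peak). Work out C = (WE − W)/[VJ × W × (1 − WE)], where W = (F100 − F50)/(FJ − F50), WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5) and VJ = (FJ − F50)/(Fm − F50). Multiply each trace's fluxes by its 1 + C and retest.

**Decision.** Correction doesn't guarantee better accuracy. Describe changes found both ways as acclimation, and report the others as model-dependent.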